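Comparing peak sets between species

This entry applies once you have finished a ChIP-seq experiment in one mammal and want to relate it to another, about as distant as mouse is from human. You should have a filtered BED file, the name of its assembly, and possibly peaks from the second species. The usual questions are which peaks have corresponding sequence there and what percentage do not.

1. Obtain pairwise chains and a separately built multispecies alignment, such as Ensembl EPO, and match their assemblies. Each pipeline overlooks different regions, so liftOver alone exaggerates how much cannot be aligned.
2. Run liftOver at minMatch 0.1. This admits partial matches, although it cannot find anything absent from the chains.
3. Search the multispecies alignment for every peak, requiring at least one base aligned to a target base. Even with an identical success rate, it may place different peaks.
4. Reserve "non-alignable" for double failures. This is the essential rule, as perhaps half of one source's failures can be rescued. That proportion is poorly established, so measure it by cross-tabulating your results.
5. Check that shared placements agree and that some rescued peaks have the expected neighboring genes, because either source can align falsely.
6. Keep aligned but unbound peaks separate, because absent binding does not imply absent sequence.
7. If you have only chains, write "not mapped by liftOver", since that percentage probably overstates non-alignable sequence.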